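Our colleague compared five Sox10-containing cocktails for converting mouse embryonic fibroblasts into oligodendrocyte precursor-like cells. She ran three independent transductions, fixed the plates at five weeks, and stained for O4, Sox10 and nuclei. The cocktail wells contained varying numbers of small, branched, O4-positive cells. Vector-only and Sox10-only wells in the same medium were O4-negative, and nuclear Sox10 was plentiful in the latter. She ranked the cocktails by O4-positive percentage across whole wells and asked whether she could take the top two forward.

The question for a reviewer is whether an incomplete cocktail could earn a high score simply by containing Sox10. That happens in adult rat adipose stromal cells, where Sox10 alone induces O4 and proliferation in flat cells that have not converted. Those cultures need to be ranked by myelin-associated glycoprotein together with morphology, no earlier than three to four weeks.

Her Sox10-only wells settle the matter for these fibroblasts. They expressed the factor, shared the medium and endpoint of the test wells, and remained O4-negative. The vector-only wells were negative too. The O4 in her cocktail wells therefore depends on the added partners, and the five-week endpoint has allowed positive cells to emerge. There is no reason to replace her marker or repeat the screen.

Her ranking should stand. She should report 100 × O4-positive cells / intact nuclei for each transduction, show the variation between transductions, and advance the top two cocktails. As with any screening hits, the next steps are to test axon ensheathment in coculture and stability after the transgenes are switched off.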